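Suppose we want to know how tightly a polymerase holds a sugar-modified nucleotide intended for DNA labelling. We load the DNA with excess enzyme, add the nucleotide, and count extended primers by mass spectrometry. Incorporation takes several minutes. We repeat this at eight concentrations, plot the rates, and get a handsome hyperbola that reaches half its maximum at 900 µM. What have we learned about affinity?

A rate curve reflects every step that depends on concentration. If a second nucleotide binds weakly and hastens chemistry, the midpoint can sit severalfold above the net Kd, however fast release is. Evidence for that mechanism is narrow, so we check. We block extension with a dideoxy primer and titrate a fluorescent enzyme that reports closure, starting far below 900 µM. Then we follow binding with the normal primer by stopped-flow and fit binding and product data together. Without a usable binding signal, we report 900 µM simply as Km.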